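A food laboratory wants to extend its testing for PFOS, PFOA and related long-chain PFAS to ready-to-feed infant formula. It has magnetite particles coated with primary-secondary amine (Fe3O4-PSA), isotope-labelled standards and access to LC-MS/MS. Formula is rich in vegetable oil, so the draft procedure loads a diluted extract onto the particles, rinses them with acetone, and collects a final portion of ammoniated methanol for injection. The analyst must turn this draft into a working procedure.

The essential change is to collect and analyse the acetone. A weak anion-exchange cartridge holds PFAS through an organic rinse until base is applied, but these particles appear to bind through a mixture of charge and hydrophobic attraction. Plain acetone can release most of the long-chain PFAS in 30 seconds. Discarding it could make contaminated formula look clean, so the oil must be removed before loading.

1. Add labelled standards to 2 g of formula, followed by 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride. Shake to extract.
2. Centrifuge, hold the supernatant at −20 °C for an hour, and filter off fat and protein.
3. Dilute 1 mL twentyfold with water and adjust to pH 6, since the surface loses its positive charge near pH 8.
4. Vortex with 20 mg of particles for ten minutes and collect them with a magnet. Extra sorbent or time can reduce recovery.
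5. Sonicate the particles in 2 mL of acetone for 30 seconds and keep the liquid.
6. Remove the particles, evaporate almost to dryness under nitrogen, and redissolve in 200 µL of methanol. Use polypropylene vials without PTFE liners.

This procedure rests on one laboratory's particles used with milk, so formula needs its own check. Process blanks, unspiked formula and spiked formula, and measure every fraction, including a final ammoniated methanol rinse. In this check, add the labelled standards after elution, because earlier addition compensates for losses and conceals them. Allowing for the aliquot taken, calculate for each fraction:

Absolute recovery (%) = 100 × (amount found − unspiked amount) / amount added.

The finished procedure should give corrected recoveries of 70–120% with relative standard deviations below 20%. Short-chain PFAS, neutral precursors and other amine sorbents require separate testing.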